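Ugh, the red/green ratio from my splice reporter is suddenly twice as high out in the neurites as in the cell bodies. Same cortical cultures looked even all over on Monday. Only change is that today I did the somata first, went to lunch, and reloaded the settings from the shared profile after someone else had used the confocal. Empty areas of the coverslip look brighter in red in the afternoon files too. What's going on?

The reloaded profile probably changed your red channel. Extra background inflates the ratio much more in dim neurites than in bright somata.

1. Compare morning and afternoon metadata for red offset, gain, laser power, emission window, pinhole and sequential scanning.
2. Subtract each image's own cell-free background per channel and recalculate. If the gap closes, today's data are probably usable, provided only the offset changed. Gain or laser changes also scale the signal, so I'd reimage.
3. If the settings match, check for room light or a lamp left on by scanning with the lasers off.

The quickest confirmation is a soma and its neurites in one unsaturated field, which should look even again after subtraction. Next time, load settings from one of Monday's files, since shared profiles get overwritten.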